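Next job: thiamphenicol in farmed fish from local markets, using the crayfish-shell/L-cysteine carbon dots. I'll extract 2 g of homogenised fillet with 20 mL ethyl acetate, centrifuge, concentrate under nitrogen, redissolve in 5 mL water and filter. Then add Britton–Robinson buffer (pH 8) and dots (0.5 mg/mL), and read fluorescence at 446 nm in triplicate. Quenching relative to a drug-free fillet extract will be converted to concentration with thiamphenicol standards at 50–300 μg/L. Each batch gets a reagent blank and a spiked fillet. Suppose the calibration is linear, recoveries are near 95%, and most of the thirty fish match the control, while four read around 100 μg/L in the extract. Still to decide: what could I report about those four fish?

I'll follow the residue from fillet to reading. Ethyl acetate extracts thiamphenicol well, and it survives evaporation and dissolves in water. Some could remain in the tissue, oily residue or filter, but 95% recovery makes those losses minor. Provided the standards receive the same dilution with buffer and dots, 100 μg/L in 5 mL is 0.5 μg from 2 g, or 250 μg/kg.

But what travels with it? Florfenicol and chloramphenicol also extract into ethyl acetate and will reach the cuvette at these levels. Florfenicol is particularly troubling because it is widely used in fish farming and differs from thiamphenicol only by a fluorine replacing one hydroxyl group. The dots have no designed recognition site, so I have little reason to expect them to distinguish the two. If their responses are similar, a few hundred micrograms of florfenicol per kilogram would explain the whole signal. That is a realistic residue, and below the EU fish limit of 1,000 μg/kg for florfenicol with its metabolites.

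At the last step, everything becomes one loss of fluorescence. The blank checks my reagents and the spike shows that thiamphenicol can quench, but neither identifies the quencher in a market fish. The 26 or so matching fish argue against a general fillet effect, yet four fish treated with another drug would give exactly this pattern.

I could report the four as presumptive screening positives, with quenching equivalent to about 250 μg/kg of thiamphenicol and identity unconfirmed. I couldn't report that they contain thiamphenicol or breach its limit. I would test retained fillet by LC-MS/MS for thiamphenicol, florfenicol, florfenicol amine and chloramphenicol, and check those compounds against the dots. I also wouldn't declare the other fish compliant, since my lowest standard corresponds to 125 μg/kg, above the EU thiamphenicol limit of 50 μg/kg.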